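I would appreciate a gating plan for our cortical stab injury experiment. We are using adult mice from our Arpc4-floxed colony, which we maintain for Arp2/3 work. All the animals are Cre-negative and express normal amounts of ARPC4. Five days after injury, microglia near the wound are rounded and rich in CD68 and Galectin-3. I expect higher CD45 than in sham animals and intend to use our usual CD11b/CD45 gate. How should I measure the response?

Go ahead with your usual gate. Reactive microglia can remain CD45-low and develop a markedly CD11b-low subset when they have lost Arp2/3 during development. Your mice have no Cre and make normal ARPC4, so no such loss has occurred. This is an ordinary injury experiment, in which CD11b remains a reasonable identifying marker and CD45 often rises.

1. Dissect equal amounts of cortex around the wound and from the matching site in shams, after perfusing to reduce blood contamination. Keep the sampled area consistent, because distant tissue will dilute a local response.
2. Prepare the suspensions side by side. Block Fc receptors, then stain with a viability dye and antibodies to CD45, CD11b, CD3, CD19, Ly6C and Ly6G. Include compensation and fluorescence-minus-one controls, and add counting beads if you need absolute numbers.
3. Select live, single CD45-positive events, then remove those positive for CD3, CD19, Ly6C or Ly6G. Take the most care here, since a wound recruits blood cells whose bright CD45 could exaggerate the apparent microglial response.
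4. Draw the microglial gate around CD11b-positive cells with low to intermediate CD45. Use shams to locate the baseline, and allow space for injured microglia to move upward. Tally CD45-high myeloid cells separately.
5. Export the microglial count and the median intensities of CD45 and CD11b for each animal. Compare injured and sham groups with the mouse as the unit of analysis, reporting effect sizes and confidence intervals.
6. Relate those measurements to IBA1 and CD68 staining at a matched distance from the wound.

A shift toward higher CD45 would fit the usual response to injury. Bear in mind that recruited monocytes can lose Ly6C as they mature and overlap with reactive microglia, so a firm statement about cell origin would need fate mapping.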